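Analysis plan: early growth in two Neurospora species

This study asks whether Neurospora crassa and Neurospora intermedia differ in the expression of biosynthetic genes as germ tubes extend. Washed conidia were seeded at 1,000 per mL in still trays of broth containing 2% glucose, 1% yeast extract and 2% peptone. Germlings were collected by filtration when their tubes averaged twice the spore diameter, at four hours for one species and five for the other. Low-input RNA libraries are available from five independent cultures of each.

Samples will be matched by germ tube length, as collected. Matching by appearance can mislead when established mats have spent days drawing on shallow broth, because they may exhaust its free amino acids while continuing to gain mass. Such cultures have to be staged by assaying their spent medium. Here, each milliliter of concentrated broth supported only a thousand germinating spores for a few hours. So little biomass cannot appreciably lower the amino acid supply, and no broth assay or nutrient-based exclusion is needed.

Reads will be quantified against each species' own transcripts, and the comparison will be restricted to one-to-one orthologs. Libraries will be excluded only for contamination or failure of preset sequencing quality criteria. Counts will be fitted with a negative binomial model that accounts for library size and transcript length, with species as the factor of interest and each culture as one replicate. Differences will be reported as log2 fold changes at a false discovery rate of 5%. Conclusions will apply to early germ tube growth in this medium.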